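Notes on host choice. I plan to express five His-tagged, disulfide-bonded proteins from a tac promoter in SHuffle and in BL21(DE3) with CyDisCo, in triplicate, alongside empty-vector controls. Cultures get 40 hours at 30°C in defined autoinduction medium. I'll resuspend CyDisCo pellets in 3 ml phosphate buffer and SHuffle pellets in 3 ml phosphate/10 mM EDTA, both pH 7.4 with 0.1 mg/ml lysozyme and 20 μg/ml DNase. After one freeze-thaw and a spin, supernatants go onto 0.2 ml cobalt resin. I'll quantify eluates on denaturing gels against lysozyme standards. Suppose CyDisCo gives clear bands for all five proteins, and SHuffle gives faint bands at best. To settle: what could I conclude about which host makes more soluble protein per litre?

The eluate reflects expression, release from the cells and capture on the resin, so it compares hosts only if release and capture are similar. Here the SHuffle lysate alone contains EDTA, which binds cobalt more tightly than the resin's chelating groups do. Three millilitres at 10 mM supplies 30 μmol, whereas 0.2 ml of resin holds roughly 2 to 4 μmol of cobalt. That is about a tenfold excess, and metals carried over in the pellet are unlikely to consume much of it. With no removal step before loading, most of the cobalt should be stripped, and the tagged protein will pass through with it. This is enough to turn good expression into faint bands for all five proteins.

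EDTA also affects extraction. It loosens the outer membrane, helping lysozyme, and sequesters the divalent ions that DNase needs. The SHuffle samples may therefore lyse more completely but be more viscous. These effects are probably smaller than the loss of capture, although they also make the existing supernatants an imperfect comparison. Neither the empty-vector controls nor the lysozyme standards would reveal any of this, because neither measures recovery of tagged protein.

The result would show that CyDisCo makes recoverable soluble protein, but it would not establish which host makes more per litre. Faint SHuffle bands are expected even if that host is the better producer. Both sets of pellets should be lysed in the same EDTA-free buffer, with a little magnesium for the DNase and sonication if needed, then purified on fresh resin. Total, soluble, flow-through and eluate fractions should be compared by equivalent culture volume. Existing SHuffle supernatants can be rescued by thorough buffer exchange, and loss of the resin's pink colour, with target in the flow-through, would confirm the stripping.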